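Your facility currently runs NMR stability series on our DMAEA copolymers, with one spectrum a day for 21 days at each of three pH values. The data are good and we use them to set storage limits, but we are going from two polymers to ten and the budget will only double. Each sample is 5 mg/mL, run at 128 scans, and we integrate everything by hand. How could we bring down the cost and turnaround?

I would cut each series to eight time points, reduce the scans and automate the integration. Ten polymers at three pH values would then need 240 spectra against your present 126, which fits a doubled budget even when charged per spectrum.

Start with 0, 3 and 8 hours, then days 1, 3, 7, 14 and 21. Hydrolysis is fastest in about the first day, even at pH 5, so fit early and late rates separately, as an average would make tight storage limits too long. Check the later spacing first by refitting your existing data with only those days and confirming that the storage limits hold.

Next, try 32 scans, which quarters the acquisition time and halves the signal-to-noise ratio. That should be ample for the sharp dimethylaminoethanol signals, but keep 128 where you need to measure around 1% hydrolysis. Doubling the concentration would recover the sensitivity, provided it leaves the pH and rate unchanged. Keep the relaxation delay at five times the longest T1.

Run one sealed tube per condition on the sample changer, stored at controlled temperature between readings. Script the phasing, baseline correction and integration, validate against a series you integrated by hand, and inspect an overlay of each run.

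Starting all ten within a few days, staggered to fit in the early readings, gives you results in just over three weeks. If cost is still tight, run all three pH values only on representative polymers and test the rest at their intended storage pH. Measure at that pH directly, since mild acid protects far less than scaling tenfold per pH unit predicts. Spend any savings on duplicates near the storage limit.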